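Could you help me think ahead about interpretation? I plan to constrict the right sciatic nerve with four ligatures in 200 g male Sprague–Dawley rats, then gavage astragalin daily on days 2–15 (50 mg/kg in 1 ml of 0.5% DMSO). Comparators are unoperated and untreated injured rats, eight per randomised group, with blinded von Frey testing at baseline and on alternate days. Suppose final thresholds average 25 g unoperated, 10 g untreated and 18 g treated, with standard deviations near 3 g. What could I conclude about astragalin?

My first thought is that only the treated rats receive DMSO and daily gavage, so could those produce an 8 g improvement? One millilitre of 0.5% DMSO contains about 5.5 mg, or roughly 28 mg/kg. DMSO can affect nociception, but substantial systemic effects generally need much higher doses. Gavage could raise thresholds through brief stress analgesia or habituation to handling. However, all the rats are handled repeatedly for testing, and dosing stress should wane over two weeks. I would expect a small shift at most, well short of reversing half the deficit from a constricted nerve.

I also wonder whether sedation or weakness could slow withdrawal and resemble relief. It would need to be appreciable to raise thresholds from 10 to 18 g, and nothing here suggests it. Normal movement and unchanged thresholds in the left paw would be useful reassurance.

Then there is the formulation. Each rat needs 10 mg in 1 ml, and astragalin at that concentration in nearly pure water will probably be a suspension. I would mix it well before each dose. Settling would make delivery less accurate, but it would not create a false benefit.

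With eight rats per group and standard deviations of 3 g, the 8 g difference has a standard error of 1.5 g and a 95% confidence interval of roughly 5 to 11 g. I would conclude that oral astragalin very likely reduces mechanical hypersensitivity in these male rats, recovering about 53% of the 15 g deficit while leaving them more sensitive than unoperated animals. Giving the injured controls vehicle by gavage would tighten the attribution, though I would expect the conclusion to hold. Because dosing starts on day 2 and continues to the end, the result would not establish reversal of established neuropathy, lasting benefit, nerve repair or a mechanism.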